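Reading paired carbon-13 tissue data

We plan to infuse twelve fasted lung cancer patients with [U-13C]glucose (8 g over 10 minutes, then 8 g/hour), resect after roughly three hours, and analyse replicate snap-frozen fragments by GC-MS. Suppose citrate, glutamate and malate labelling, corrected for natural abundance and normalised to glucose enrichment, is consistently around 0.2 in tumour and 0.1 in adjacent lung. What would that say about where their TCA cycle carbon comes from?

Circulating glucose supplies roughly twice the share of these TCA-linked pools in tumour as in adjacent lung, either directly or through intermediates such as blood lactate. Much of the carbon in both tissues still comes from unlabelled sources.

Could smaller tumour pools simply label faster? That would matter early in an infusion, but these pools turn over in roughly minutes to tens of minutes. After a priming dose and three hours, both tissues should be near a plateau, where enrichment reflects the mix of sources regardless of pool size. Agreement between the small citrate pool and the much larger glutamate pool supports this. You can report a greater relative glucose contribution in tumour.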